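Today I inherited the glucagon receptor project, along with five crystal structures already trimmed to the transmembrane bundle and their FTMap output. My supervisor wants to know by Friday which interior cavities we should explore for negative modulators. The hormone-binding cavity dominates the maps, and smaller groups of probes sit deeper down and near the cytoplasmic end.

Those smaller groups could matter. In a GPCR, 7 to 13 clusters can mark a potent modulator's site, so borrowing the cutoff of 16 from soluble proteins would cost me real pockets. I will get FTSite predictions too, then list every cavity that makes either program's top three in at least one structure. Near misses get reranked with their same-cavity neighbors, within about 5 Å, counted together. I will inspect those by eye, since that step is weakly evidenced. After flagging hormone and lipid sites, I can present the rest as possibilities to test.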